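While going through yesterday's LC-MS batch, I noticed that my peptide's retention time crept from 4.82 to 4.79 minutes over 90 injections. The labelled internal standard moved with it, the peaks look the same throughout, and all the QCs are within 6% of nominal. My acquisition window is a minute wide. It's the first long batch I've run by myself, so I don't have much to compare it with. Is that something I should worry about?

No, that is normal, and your batch sounds good. A shift of 0.03 minutes is under two seconds, or about 0.6%, across 90 injections. Slight changes in column temperature, mobile phase composition or the column surface routinely cause that much.

The labelled internal standard moved with the peptide, the peak shapes held, and your QCs are comfortably inside the usual 15% limit. With a one-minute window centred on the peak, you also have plenty of room. Provided your calibration and blanks passed, report the results without rerunning anything or changing the method.

For future batches, I would look more closely only if the drift reached roughly 0.1 to 0.2 minutes (or your lab's own limit), the peptide and internal standard stopped tracking each other, or peak shape or back pressure changed noticeably.

Jot down yesterday's retention times, starting pressure and typical internal standard area, and you will have a healthy run to compare the next one with.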